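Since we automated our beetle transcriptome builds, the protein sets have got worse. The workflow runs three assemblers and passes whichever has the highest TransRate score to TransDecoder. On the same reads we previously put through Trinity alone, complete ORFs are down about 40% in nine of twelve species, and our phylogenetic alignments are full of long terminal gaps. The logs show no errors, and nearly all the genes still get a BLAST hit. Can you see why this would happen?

The selection step is probably rewarding fragmented assemblies. TransRate favours read support and low duplication, not completeness, so it often marks Trinity down, while a gene broken into well-supported pieces can score highly and still get BLAST hits. This varies between datasets, so test it on yours.

1. Check which assembler won in the nine affected species, then compare its fragmented BUSCO percentage and coverage of Tribolium proteins with your old Trinity build.
2. If the winners are more fragmented, rank instead by complete BUSCOs and distinct proteins covered over at least 80% of their length by one contig, breaking near ties by fewer duplicated BUSCOs. Raw ORF counts are inflated by Trinity's isoforms. Run DETONATE's RSEM-EVAL alongside TransRate, but let neither decide: RSEM-EVAL tends to reward completeness while tolerating duplicates and chimeras, so their rankings can be nearly opposite.
3. If Trinity won or the contigs are intact, compare trimming, normalisation and TransDecoder settings, and check you aren't using TransRate's filtered "good" contigs.

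Revert to Trinity meanwhile. To benefit from all three assemblers, merge their output with EvidentialGene's tr2aacds.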